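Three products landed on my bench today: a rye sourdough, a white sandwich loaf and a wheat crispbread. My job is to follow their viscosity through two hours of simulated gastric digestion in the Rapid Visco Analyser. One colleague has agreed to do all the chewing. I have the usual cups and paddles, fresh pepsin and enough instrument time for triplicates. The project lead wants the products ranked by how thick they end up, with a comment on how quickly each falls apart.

The cup needs attention first. A chewed mouthful holds together, and against a smooth wall it can simply travel with the paddle, unmixed. Trimming the paddle would probably give it even more room to escape. I will leave the paddle whole and attach three vertical plastic baffles, each 1 × 1 × 50 mm, at 120° intervals. That closes the gap to about 1 mm and gives the lump fixed edges to break against. My pilot must show that the strips stay on, the paddle clears them and nothing rides on it.

After discarding the first three boluses, I will measure bolus dry matter for each product. The mass I need, in grams, is 3.1 divided by that fraction. Water brings it to 25% solids, and a 1:1 dilution with gastric fluid supplies pepsin and acid for pH 3. Runs go in random order at 120 rpm and 37 °C, logged every second.

I will rank the products by final baseline viscosity, treating it as comparative. I must resist tidying away the spikes, since they probably mark trapped fragments. When they cease suggests relative breakdown speed, though it cannot give fragment size or number.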